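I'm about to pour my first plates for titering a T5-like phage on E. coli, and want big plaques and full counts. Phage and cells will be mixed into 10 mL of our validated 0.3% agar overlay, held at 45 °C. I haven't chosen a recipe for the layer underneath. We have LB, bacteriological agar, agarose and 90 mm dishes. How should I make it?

Beginners often worry about scalding the cells, but brief mixing at 45 °C is fine. Choosing a gel for an assay that depends on spreading does call for thought, since stiff gels shrink plaques and lower counts, probably by impeding the particles. In an overlay, 0.5–0.75% agar can cut the titer severalfold, and agarose can halve plaque width relative to agar at 0.3%.

For that to happen, however, the stiff gel must be the one in which the plaques develop. Your phage and cells will be in the soft top layer, and the bottom one supplies nutrients and support.

Make the ordinary firm base. Add 15 g of bacteriological agar per liter of LB, autoclave it, and pour about 20 mL per dish. Let it set level and dry off any surface moisture, then add your overlay as planned.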